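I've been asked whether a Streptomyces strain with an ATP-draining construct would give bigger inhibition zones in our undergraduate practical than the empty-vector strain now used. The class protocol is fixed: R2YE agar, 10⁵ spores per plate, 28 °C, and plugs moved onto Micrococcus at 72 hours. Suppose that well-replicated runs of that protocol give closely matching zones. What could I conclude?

I would be imitating starvation in a culture that can go hungry by itself. When a control generates its own treatment, supplying more changes little. A crowded lawn probably runs out of food early, so the empty-vector strain can switch on its antibiotics and make an effective construct look idle. Labs disagree on this, and anyone judging the construct itself should check at about 10³ spores per plate.

But my question is whether students would see bigger zones, and their protocol is fixed. If crowding hides a difference on my plates, it will hide it on theirs too. An advantage on sparse plates couldn't change the decision.

So I'll plate 10⁵ spores as written. If the zones match, I'll report that changing strains wouldn't noticeably enlarge them in this practical.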